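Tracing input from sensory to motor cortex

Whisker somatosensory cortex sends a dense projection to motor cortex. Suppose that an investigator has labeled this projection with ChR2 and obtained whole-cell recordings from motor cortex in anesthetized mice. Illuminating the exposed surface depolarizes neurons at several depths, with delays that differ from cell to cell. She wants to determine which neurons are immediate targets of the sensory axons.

Record responses to 2 ms pulses at about 20 mW, then apply 1 mM tetrodotoxin (TTX) alone topically. Once injected current cannot evoke spikes, stimulate again. Direct EPSPs persist, whereas indirect ones disappear. The slice recipe transfers poorly: its micromolar TTX may leave deep neurons firing, and its convulsant, 4-aminopyridine, is unnecessary under strong light in vivo.

Use pre-drug latencies from roughly 15 tested cells to set a cutoff, typically near 5 ms. If the groups separate well, classify subsequent cells without drugs under identical illumination. Weak connections may escape detection.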